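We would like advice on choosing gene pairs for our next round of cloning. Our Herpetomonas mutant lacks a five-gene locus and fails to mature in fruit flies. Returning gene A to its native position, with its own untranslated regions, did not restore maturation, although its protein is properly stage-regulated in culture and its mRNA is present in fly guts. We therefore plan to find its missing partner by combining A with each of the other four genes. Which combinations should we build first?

Your only protein measurement comes from culture, while the failure happens in flies. The partner search assumes that A protein is present there, but even a native-site construct can yield gut transcript without detectable protein. If yours does, every pair built on it could fail for that reason. The precedent is a single Leishmania locus, so test your line before cloning pairs.

First restore the whole locus in one piece, preserving order and spacing. Feed that line alongside wild type, the deletion and the A line. Dissect during normal A expression, including before maturation diverges if A appears that early. Immunostain gut cells and cultured A cells identically, taking background from gut-derived deletion cells. Within morphologically defined stages, compare localisation, intensity and the proportion stained.

If the whole locus rescues and your A line matches its staining, a partner search is justified, although separately assembled genes may still fail to rescue. If normally positive stages are blank, redesign the A construct first. If those stages never develop, missing protein might either explain the arrest or follow from it, and the need for a partner remains unproven.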